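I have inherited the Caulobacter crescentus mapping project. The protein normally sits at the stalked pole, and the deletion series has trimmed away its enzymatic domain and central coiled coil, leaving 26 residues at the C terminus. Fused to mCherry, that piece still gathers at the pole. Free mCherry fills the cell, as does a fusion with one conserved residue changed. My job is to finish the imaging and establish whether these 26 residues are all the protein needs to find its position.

Before I agree, I need to consider what left with the coiled coil. If it paired two weakly binding tails, anything else that pairs them could stand in for it. Although mCherry is called monomeric, it appears to self-associate weakly in bacteria, so it might be doing that job. The existing controls cannot tell me. Both lack a working tail and would be diffuse either way.

The deciding experiment is to keep the tail constant and change how readily its tag pairs.

1. I will fuse it to superfolder GFP with lysine at position 206, which makes the tag monomeric. Arginine also works. Our plasmid needs checking, because the original has valine there.
2. I will make two dimerizing versions of superfolder GFP, one with alanine at 206 and one with tyrosine replacing asparagine 149, keeping the linker and tagged end identical. If they agree, a quirk of one mutation is unlikely.
3. I will express each tag alone, and put the monomeric tag on the full-length protein to confirm that it reaches the pole unaided.
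4. I will check that the fusions are intact and similarly abundant, since concentration drives weak association. Then I will divide cells with foci by all fluorescent cells, counting about 100 in each of three cultures.

If the monomeric fusion localizes, the tail needs no added dimerizer, though it could pair by itself. If only the dimerizing fusions localize and the free tags are diffuse, I will write "sufficient when dimerized" and try rescuing the monomeric fusion with a leucine zipper. Foci with mCherry only would be a tag-dependent result of unknown cause.

The direct evidence for this concern is narrow and comes from E. coli, with pairing inferred, so I cannot assume it applies in Caulobacter. Whatever I find, the tail's function and the native protein's oligomeric state will need their own assays.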